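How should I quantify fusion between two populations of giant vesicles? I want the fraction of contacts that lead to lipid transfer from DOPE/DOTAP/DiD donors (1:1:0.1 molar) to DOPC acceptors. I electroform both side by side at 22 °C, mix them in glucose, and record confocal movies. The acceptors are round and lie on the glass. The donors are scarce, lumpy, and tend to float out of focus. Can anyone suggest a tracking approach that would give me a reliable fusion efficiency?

**Best answer:** The objects in your movies come from stacked bilayers that take up water and detach under an AC field. DOPC does this readily at 22 °C. Your donor film, however, carries about 5 mol% carbocyanine, enough to promote nonlamellar links between its layers at that temperature. Those floating lumps are probably multivesicular, so even perfect tracking would not give you a fusion efficiency for single membranes.

Remake the donors **at 3 ± 1 °C, swelling for three hours** in 150 mM sucrose on nitrogen-plasma-cleaned ITO. The dyed mixture is lamellar in the cold. Work upward from your DOPC amplitude, but do not expect voltage or clean slides to substitute for cooling. The acceptors can be grown as before.

Next, inspect the donors alone in osmotically matched glucose on avidin-coated glass. After 30 minutes at 20 °C, look for sedimented, single-walled vesicles. Only then add acceptors and divide transfer events by observed contacts.

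The link between lamellarity and yield is inferred. Nonlamellar structures also seem to persist once formed, so give every batch the same temperature history.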